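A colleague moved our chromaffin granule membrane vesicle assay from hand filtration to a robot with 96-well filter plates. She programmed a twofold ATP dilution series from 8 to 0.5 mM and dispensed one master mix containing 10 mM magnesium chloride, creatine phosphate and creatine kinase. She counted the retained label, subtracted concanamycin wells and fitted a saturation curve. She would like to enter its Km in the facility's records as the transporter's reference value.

The blanks and regeneration are sound, but this Km applies only at the 20 mM chloride that her magnesium salt supplies. Optimal chloride falls as ATP falls. Her most concentrated wells are probably near their optimum, while the dilute wells lie well above theirs, so the series changes chloride inhibition along with substrate.

She should reprogram the plate as follows.

1. Use magnesium acetate in the mix. Magnesium sulfate, phosphate buffer and phosphoenolpyruvate all inhibit uptake and should stay out.
2. Assign ATP levels to rows, and 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride to columns, balanced with gluconate.
3. Subtract a matching concanamycin plate and find each row's maximum.
4. Fit optimal chloride = a + b × [ATP], and have the robot use that line within the tested range.

A parallel oxonol V measurement should confirm that the high-chloride conditions keep most of their potential signal despite losing uptake. The facility record should give the chloride concentration beside every Km.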